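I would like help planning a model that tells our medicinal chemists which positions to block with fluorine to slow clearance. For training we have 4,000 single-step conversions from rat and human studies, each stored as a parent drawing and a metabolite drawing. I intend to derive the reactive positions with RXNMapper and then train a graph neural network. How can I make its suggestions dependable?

Secure the labels first, or your chemists may block positions that never reacted. Your pairs omit co-reactants, and RXNMapper probably compensates by mapping existing atoms into added groups. Expect considerably more partly correct labels, which your network would learn.

Use maximum common substructure alignment instead, or LocalMapper, which performs similarly. Apply chemical rules afterwards, such as marking only the atom gaining a neighbour in hydroxylation. Evidence for this ranking is limited, so hand-label about 140 random pairs before training. Compare exact, partial and neighbour-only agreement separately, since simple overlap hides false sites.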